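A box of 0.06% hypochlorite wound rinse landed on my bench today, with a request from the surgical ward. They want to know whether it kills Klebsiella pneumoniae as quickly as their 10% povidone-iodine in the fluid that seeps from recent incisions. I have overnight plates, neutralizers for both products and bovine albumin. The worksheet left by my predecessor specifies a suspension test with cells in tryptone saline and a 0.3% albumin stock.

That worksheet could give me a false tie. The iodine should cope with any of the usual loads, but the hypochlorite would be spared the protein fragments that seem to exhaust it in real exudate. Switching to 3% albumin with erythrocytes could handicap it unfairly. The kind of organic matter counts for more than the amount of protein.

So I will keep the albumin stock and change what the cells are suspended in. They will go into sterile broth at pH 7.2, with casein peptone at 15 g/L and soy peptone and sodium chloride at 5 g/L each. I will leave 0.5 mL of cells with 0.5 mL of albumin for two minutes, then add 4 mL of product, ending at 2 g/L peptone and 0.3 g/L albumin. Samples get neutralized and plated at 1, 5 and 15 minutes, beside both standard loads.

The ward's answer will come from the peptone tubes. I will call it provisional, because the match to exudate is imprecisely known, until I can repeat it with filtered incision fluid at the same dilution.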